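A tube of brown wood hydrolysate can grow paler while bacteria multiply in it, probably because they degrade some of its ingredients. An optical density reading combines this fading with the cloudiness of the cells, and so understates growth. A sterile blank misses the change, having no bacteria to cause it.

In flow cytometry, the inhibitor trans-Ned 19 can shine into the channel reserved for green fluorescent protein. Treated cells with no reporter then cross a threshold set on untreated ones, giving a convincing but false dose response.

Both instruments add a bystander's contribution to the target's, and in both the routine control lacks that contribution.

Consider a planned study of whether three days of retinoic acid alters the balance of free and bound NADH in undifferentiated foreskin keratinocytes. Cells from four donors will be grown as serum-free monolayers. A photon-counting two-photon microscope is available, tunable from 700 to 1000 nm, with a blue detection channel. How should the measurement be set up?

The bystander here is keratin. Like the inhibitor, it adds fluorescence, and like the medium's colour, it may change during the experiment. Its lifetime of about 1.5 ns lets it pose as bound NADH in a well-fitting biexponential model, lowering the ratio. A loss of keratin could thus be reported as a release of NADH.

There is no supernatant or reporter-negative cell to supply a matched blank, so the interference must be reduced and then tested for. Excite at 720–750 nm and collect at 450–470 nm, avoiding the steep increase that begins near 780 nm. Verify the setting by sweeping 725–810 nm alongside keratin-free cells. Immunoblot treated and untreated cultures for keratin and, where feasible, silence keratin 5 or 14 with a non-targeting control. These tests yield no correction factor, so compare amplitude-weighted lifetimes and describe the free-to-bound ratio as apparent.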